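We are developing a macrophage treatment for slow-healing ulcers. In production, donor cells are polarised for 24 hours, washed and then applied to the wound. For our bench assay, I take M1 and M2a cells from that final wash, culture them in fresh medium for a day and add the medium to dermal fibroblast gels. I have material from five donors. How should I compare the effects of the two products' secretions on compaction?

The standard approach is to wash polarised cells and test what they secrete afterwards. Its weakness is that the early M1 cytokine surge goes out with the wash, which can hide differences when the question concerns secretion during polarisation.

Your product, however, is washed before it reaches the wound. Patients never receive the first day's medium, so your collection already covers the relevant period. Recreating the earlier cytokines would test an exposure that the treatment does not deliver.

Carry on with your design. Condition equal volumes with equal numbers of viable cells, clear the media by centrifugation and add them to set gels. Include unconditioned medium, and keep serum low and identical across groups. Measure each gel at the start and after 24, 48 and 72 hours, then calculate the percentage of its starting area that it has lost. Compare M1 with M2a within each donor.

If the products perform similarly, report that with its uncertainty as a valid finding about their first day of secretion after washing.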